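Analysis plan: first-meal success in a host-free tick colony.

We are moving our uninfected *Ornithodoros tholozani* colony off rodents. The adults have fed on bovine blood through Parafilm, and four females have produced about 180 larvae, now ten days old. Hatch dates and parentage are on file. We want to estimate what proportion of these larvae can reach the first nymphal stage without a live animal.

The first meal will be given by overnight immersion. These larvae appear too small to attach to a membrane, so using the adults' feeder would understate how many can be reared artificially.

Larvae will remain in darkness at 25°C and 80% relative humidity until 14–32 days after hatching. Groups of five will go directly into 100 µL of heparinized bovine blood, at most a week old and PCR-negative for *Borrelia*, in 1.5 mL conical tubes. After a night in a 35°C water bath, they will be washed three times with phosphate-buffered saline and dried on tissue. Engorged larvae will return to the incubator in individual ventilated tubes. Unfed survivors will be offered blood a week later, and those meals will be reported separately.

Engorgement and mortality will be calculated among all larvae exposed, and moulting among those engorged. Overall success will be nymphs obtained divided by larvae exposed.

Because the best immersion time is unknown, we will begin with three tubes, record the hours, and expand once nymphs appear.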